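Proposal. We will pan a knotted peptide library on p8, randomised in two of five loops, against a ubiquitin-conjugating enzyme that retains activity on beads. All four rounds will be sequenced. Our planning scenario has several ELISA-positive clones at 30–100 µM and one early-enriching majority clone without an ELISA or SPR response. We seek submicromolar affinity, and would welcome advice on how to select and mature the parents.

Review. Many readers would ask whether the target survives immobilisation, but its retained activity is reassurance enough. My concern is that the whole field of candidates lies close to the floor of the measurements. Near such a floor, small quantitative differences get reported as presence or absence. In sparse neuronal labelling, an activating vector diluted for the hippocampus leaves many successfully infected cerebellar cells dark, probably because they need more of it to switch on fluorescence. Darkness there is easily misread as failed delivery.

Here, sequencing offers a second view, as an infection marker would for those neurons. The majority clone may have been collected through avidity, round after round, despite binding too weakly for your assays. Dismissing it as a fast grower could forfeit your best parent, since initial affinity need not predict final affinity. Support for this is narrow, so growth artifacts still need excluding.

Please name that clone as a provisional parent beside the strongest confirmed hit. Add a competition test using the confirmed peptide and titrated candidate phage. Scan its non-cysteine positions individually with NNK through two selection rounds, and stop if recovery and preferences are unchanged without enzyme. Then build a separate p8 library for each untouched loop, keeping the first two constant. Transfer about ten improved clones to p3 and continue with those exceeding twice ELISA background. If none does, stay on p8 or change parents.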